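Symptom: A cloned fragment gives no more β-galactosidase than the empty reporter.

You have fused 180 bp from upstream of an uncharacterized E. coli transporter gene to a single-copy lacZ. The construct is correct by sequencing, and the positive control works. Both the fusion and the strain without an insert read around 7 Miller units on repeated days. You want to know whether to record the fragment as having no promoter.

Possible cause: The empty reporter may overstate your construct's background. An insert can reduce upstream read-through, disrupt a junction promoter, or change the message's stability or translation. A weak promoter can then bring the reading back to the empty value. Repeating the assay cannot separate these effects.

Remedy: Measure the background with the insert in place. Locate candidate −10 elements on both strands, ideally from mapped start sites. Disable each sigma-70 candidate with one substitution, either A to T at −11 or T to A at −7, preserving length, junctions and regulator sites. If several face lacZ, make each single mutant, but use one lacking them all as the baseline.

Assay all strains together in the same host and medium, and subtract the fully disabled mean from the intact mean. A reproducible drop on mutation shows activity, even if the intact fusion equals the empty reporter. Confirm it by in vitro transcription. No drop means that no activity was detected from those elements under those conditions.

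Until you have mutant or transcript evidence, record weak activity as unresolved.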